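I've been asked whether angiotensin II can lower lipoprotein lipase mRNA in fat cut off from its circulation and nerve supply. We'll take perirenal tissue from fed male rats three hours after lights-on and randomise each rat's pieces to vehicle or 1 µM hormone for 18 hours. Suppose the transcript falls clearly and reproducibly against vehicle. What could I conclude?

The tissue will bring its donor's morning into the dish, and such histories can change an assay's answer. Some probiotic bacteria, for instance, die or thrive in serum according to the broth they came from.

This fat responds when collected six or twelve hours after lights-on, but not at lights-on or mid-dark, probably following its phospholipase C β4 content. My untested hour might well weaken the effect.

To mislead me, though, timing would have to hide the response or differ between the arms. Here the response is visible, both arms share a donor and an hour, and I'm asking only whether it can happen. I'd conclude that angiotensin II can lower the transcript in isolated fat. I'd report the paired comparison, with no extra collection times.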